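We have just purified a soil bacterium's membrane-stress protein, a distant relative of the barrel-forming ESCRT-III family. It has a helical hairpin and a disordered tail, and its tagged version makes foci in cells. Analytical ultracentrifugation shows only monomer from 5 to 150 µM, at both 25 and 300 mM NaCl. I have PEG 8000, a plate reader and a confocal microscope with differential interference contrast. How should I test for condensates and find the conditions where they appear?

You can add crowder and salt straight to this preparation. Relatives that purify as stable barrels may give false negatives because assembly ties up their flexible regions, and they can need urea to release subunits first. Your centrifugation shows that the chains are already free across the useful range. Urea would tend to suppress the interactions you want to measure, and an assembly-defective mutant has no purpose here.

1. Spin the stock briefly to remove debris, measure its concentration, and prepare 60 µM protein in 20 mM HEPES at pH 7.6. Count any salt carried over from storage.

2. Mix it with an equal volume of 20% (w/v) PEG 8000 and 200 mM NaCl in matching buffer. Your starting condition is then 30 µM protein, 10% PEG and 100 mM added salt. Pipette thoroughly, as PEG is viscous.

3. Prepare protein with buffer only, salt only and PEG only to learn what is required. Include a protein-free blank.

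4. Leave the samples at room temperature, taking absorbance at 350 nm at five minutes and images at fifteen. Classify each as clear, irregularly aggregated or containing spherical droplets. The plate reader cannot separate the last two.

5. Build a grid from about 2 to 64 µM protein and 25 to 300 mM NaCl, holding PEG and timing constant. Add points wherever clear samples give way to droplets, and repeat with a fresh preparation.

6. Look for merging and surface wetting, or bleach droplets containing a little labeled protein. Slow or incomplete recovery can indicate partial gelation.

If you see only aggregates, accept that as the outcome under these conditions, since there were no barrels in the stock to hide the subunits. If droplets appear, you have shown that the protein can condense in vitro. The foci will need their own tests in living cells.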